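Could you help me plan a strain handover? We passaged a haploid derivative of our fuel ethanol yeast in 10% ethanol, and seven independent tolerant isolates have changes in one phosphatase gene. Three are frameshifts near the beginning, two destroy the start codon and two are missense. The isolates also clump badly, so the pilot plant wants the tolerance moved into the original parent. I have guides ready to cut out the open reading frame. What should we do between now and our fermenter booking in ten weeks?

The usual route is to read those mutations as nulls and remove the gene, but that could hand the plant a strain less tolerant than its parent. Apparently disruptive alleles may retain or alter some function, and complete removal can have the opposite effect. How often this happens is unknown, so let your own plates choose the edit.

**Weeks 1 to 4.** Rebuild one frameshift, one start loss and one missense change separately in the parent, exactly as observed and at the native locus. Preserve everything else, and match any marker in the control. These strains take priority. Make the deletion alongside them if you have capacity.

**Weeks 5 and 6.** Spot tenfold dilutions of parent, reconstructions, source isolates and deletion on the selection recipe, with and without 10% ethanol. Agreement in heat tolerance or reporter activity cannot replace this comparison.

**Weeks 7 to 10.** Advance a reconstruction that matches its source isolate, after checking clumping. The deletion qualifies only if it matches too. If every reconstruction falls short, backcross the isolates to locate additional contributors.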